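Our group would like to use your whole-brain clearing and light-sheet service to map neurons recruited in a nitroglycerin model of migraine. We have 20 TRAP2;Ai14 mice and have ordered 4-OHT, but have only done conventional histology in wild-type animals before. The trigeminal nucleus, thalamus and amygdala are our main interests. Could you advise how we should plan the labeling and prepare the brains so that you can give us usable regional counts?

We suggest piloting eight mice, two given nitroglycerin and two vehicle at each of two 4-OHT delays, through labeling and imaging before committing the remaining twelve as six per group. Clearing cannot rescue weak tagging or high background.

For labeling:

- Habituate mice to handling and IP injections for five days, since stress recruits the amygdala and thalamus. Balance sex and litter across groups and days.
- Give nitroglycerin at 10 mg/kg IP. Match the control vehicle exactly, because clinical stocks often contain ethanol and propylene glycol.
- Give both groups 4-OHT at 50 mg/kg IP, two or five hours later. Prepare it that day by dissolving in ethanol, mixing into 1:4 castor:sunflower oil and evaporating the ethanol to leave 10 mg/ml.
- Keep the delay that best separates nitroglycerin from vehicle, even if it tags fewer cells. The injection itself activates the central amygdala, and early 4-OHT can tag those neurons. Waiting lets that response fade but may miss early trigeminal activity. The best delay for nitroglycerin and oil-based 4-OHT is uncertain, so check all three regions. Any spare mice given only 4-OHT will show how close vehicle is to baseline.
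- Leave mice undisturbed between injections and for six hours afterward. Confirm allodynia in separate wild-type animals, since von Frey testing itself would tag neurons.

For tissue, wait two weeks, then:

- Perfuse with heparinized PBS until the outflow is clear, followed by 4% paraformaldehyde. Residual blood fluoresces and causes false counts.
- Keep the cord attached through C2. A routine brain dissection can lose much of the trigeminal nucleus caudalis.
- Postfix overnight at 4°C with the brainstem straight, wash, and send chilled in PBS with 0.02% sodium azide, protected from light. Do not freeze or embed the brains.

Please confirm the clearing method with us before perfusing, as fixation may need adjusting. Aqueous methods such as CUBIC or SHIELD-based clearing retain native tdTomato, while iDISCO+ needs anti-RFP staining and is useful when the signal requires amplification.

For counts, plan on cellular-resolution imaging plus an autofluorescence channel for atlas registration. The upper cervical cord lies outside the standard Allen brain atlas and needs manual outlining. Send coded samples and your priority subregions, and allow for checking automated counts by hand, since bright fibers can be mistaken for cells.

If the pilot groups look alike, check conventional Fos staining two hours after nitroglycerin in wild-type mice. A clear response there points to 4-OHT delivery or timing, and whole-brain Fos staining becomes a good fallback.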